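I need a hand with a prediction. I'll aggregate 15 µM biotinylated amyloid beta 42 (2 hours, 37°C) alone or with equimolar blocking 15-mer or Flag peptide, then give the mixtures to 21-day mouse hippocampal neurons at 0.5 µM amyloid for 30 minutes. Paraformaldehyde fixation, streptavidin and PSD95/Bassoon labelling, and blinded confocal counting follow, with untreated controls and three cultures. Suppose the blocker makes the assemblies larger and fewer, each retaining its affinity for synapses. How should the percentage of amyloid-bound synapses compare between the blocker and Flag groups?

Your readout counts synapses carrying a detectable amyloid punctum, so it depends on how many binding particles are available. At a fixed 0.5 µM of amyloid monomer, making assemblies five times larger leaves a fifth as many. With unchanged affinity per assembly, that lowers occupancy, and slower diffusion pushes the same way during a 30-minute exposure.

Saturation could hide the difference if even the reduced particle concentration filled nearly all available sites. As a rough estimate, assemblies of 20 to 100 monomers would be present at 5 to 25 nM at most, and fewer after further clumping. Both groups would need to remain well above the binding constant and approach equilibrium within half an hour. That is not a safe expectation at these concentrations, so saturation is more likely to soften the drop than erase it.

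Larger assemblies also carry more biotin, making them easier to detect and likelier to overlap neighbouring synapses. To reverse the result, this would have to outweigh the loss in number, which would take many undetected puncta in the Flag group or deposits spanning several synapses. Assemblies can grow considerably while remaining below confocal resolution, so I would expect only partial compensation.

The blocker group should therefore show a lower percentage of amyloid-bound synapses than the Flag group, probably with fewer but brighter puncta. That decrease would not by itself show that the blocker masks a synapse-binding surface. To distinguish the mechanisms, record punctum intensity and compare assembly sizes in the two mixtures, for example by size-exclusion chromatography.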